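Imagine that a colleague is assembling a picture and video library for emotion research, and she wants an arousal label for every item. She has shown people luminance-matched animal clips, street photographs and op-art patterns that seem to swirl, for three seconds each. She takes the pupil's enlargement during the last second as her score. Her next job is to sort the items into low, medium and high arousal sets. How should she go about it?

Before she sorts anything, picture two traces. One climbs gently throughout. The other drops, turns around and finishes at the same height. Her score calls them identical, and that second shape is just what a swirling pattern can produce.

You might object that the beginning is only light reflex. But with luminance matched, categories can part company within half a second. So she should subtract the baseline and average the entire three seconds for every item. Then she should regress diameter on time from about 400 to 650 milliseconds and compare slopes within each viewer. A downward slope flags a constriction even if the rebound cancels it in the mean. Those times have only modest support, so she should check them against her own curves.

Now, does a dip mean that the picture is calming? She can't say. It might come from contrast, or partly from seeing motion. She needs physically similar patterns that don't swirl, and a comparison of viewers who did and didn't see the same picture move, with equally steady gaze. Until then, items that dip should go without an arousal label.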